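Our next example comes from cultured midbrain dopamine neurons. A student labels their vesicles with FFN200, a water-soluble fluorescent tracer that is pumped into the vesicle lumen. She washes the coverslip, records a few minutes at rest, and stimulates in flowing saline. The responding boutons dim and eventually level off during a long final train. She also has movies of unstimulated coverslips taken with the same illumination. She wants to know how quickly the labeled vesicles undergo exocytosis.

You may remember that curves like these can mislead us when the label is FM4-64. That dye sits in the membrane and leaves it slowly. A vesicle can fuse and be retrieved with much of its dye still aboard, and flowing saline cannot carry off what has not dissolved. There we keep a β-cyclodextrin scavenger flowing during the train. And because labs disagree about how well that works, we confirm that faster-dissociating FM2-10 destains no faster.

But look at where her label is. It is dissolved in the lumen. When a vesicle fuses, the tracer diffuses out much as transmitter does, without first having to come off the lipid. A scavenger has no membrane-bound dye to collect here, so she can keep her ordinary saline and analyze the decay as usual.

First, she outlines the boutons, corrects for any image movement, and subtracts local background. Second, she inspects the baseline and the unstimulated movies to see how much signal is lost to bleaching and leakage. She corrects for a small steady loss and discards unstable runs. Third, she subtracts the plateau left after the final train, since that fluorescence was not releasable, and normalizes to baseline.

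Fourth, she divides the stimulation period into windows that are short compared with the decay. In each one, she divides the fluorescence lost per second by the fluorescence at the start of that window. That gives her the fractional rate, k.

Finally, she asks whether k holds steady. If it does, she fits a single exponential, whose time constant is one over k. If it changes, she reports it window by window. Either way, she states the stimulus frequency and temperature, and she has her estimate from the movies she already made.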